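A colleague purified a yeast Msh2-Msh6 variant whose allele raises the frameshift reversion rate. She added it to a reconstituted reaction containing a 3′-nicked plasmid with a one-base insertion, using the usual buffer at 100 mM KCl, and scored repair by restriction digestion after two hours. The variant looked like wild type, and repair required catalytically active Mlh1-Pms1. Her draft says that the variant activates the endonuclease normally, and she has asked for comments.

Every reaction behind this claim was run at 100 mM KCl. At that concentration, a variant with a serious activation defect can repair normally, possibly because weakened protein contacts survive. Her catalytic control establishes which nuclease is needed, but it cannot exclude this masking.

Before keeping the sentence, she should establish the true salt total at each stage. She can multiply each addition's salt concentration by its volume, including the protein stocks, then sum and divide by the reaction volume. She should then repeat variant and wild type at totals of 100 and 140 mM. The upper value has limited support and should be lowered if wild type loses activity.

Thirty-minute nicking reactions, without Exo1, RPA or polymerase, belong alongside these at identical salt, since two hours of repair can understate a partial defect. For each condition, she should report (variant − background)/(wild type − background) from three or more experiments.

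A decline at higher salt would reveal a defect that could explain the mutator phenotype. For now, her data support only normal repair in her usual buffer.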